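When RP4/RK2 donors deliver a suicide transposon vector, excess donors cost you recipients. In Escherichia coli, ten donors per recipient leave far fewer colony-forming recipients than a 1:1 mating and can lower editing yield. Adding donors to get more edits can therefore backfire, and scoring the edited fraction of survivors hides the loss.

The cause is the donor's transfer machinery, which harms recipients lacking entry exclusion, the natural block to repeated mating. This is called lethal zygosis. The cells probably die, although some may only be arrested. Intact RP4 protects its new host with the exclusion gene trbK, which standard suicide vectors lack.

When you need many edited cells, deliver trbK with the vector.

1. Put trbK inside the transposon, using the constitutive promoter BBa_J23108 and a ribosome-binding site designed for 50,000 arbitrary units in the De Novo DNA calculator. The gene stays in edited cells, where it could affect fitness or hinder later RP4 matings.

2. Mate on LB agar at 30°C, with one or ten donors per recipient, for 5 hours, or 18 hours for Lysobacter.

3. Counterselect donors and count edited cells per mating. For mariner transposons in E. coli at 10:1, expect roughly thirty times more than without trbK, although they form a smaller fraction of survivors. For libraries, count unique insertions, because colonies can be siblings.

The gain is established up to 10:1 for mariner in one strain each of E. coli, Klebsiella michiganensis and Lysobacter, and for the CRISPR-guided transposon VchCAST in E. coli. Sometimes trbK only stops yield from falling as donors increase. Recipients whose restriction or CRISPR defences destroy incoming DNA are harmed even by intact RP4 at 1:1, so delivered trbK may not protect them.

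Other hosts may suffer too. For new hosts or conditions, compare vectors with and without trbK at 1:1 and 10:1, with a donor-free control. Hold recipient input and mating time constant, and count total and edited recipients. If trbK raises yield, use it at the best ratio. If both yield equally well, keep the standard vector. Poor results with both are inconclusive, because crowding, failed protection or failed delivery could be responsible. Then try fewer donors, and check delivery, trbK expression and recipient defences.

Add nothing for electroporation, chemical transformation or transfer of intact RP4 into a permissive recipient, or when a standard mating already supplies enough clones. When yield limits an RP4 transposon delivery, include trbK before adding more donors.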